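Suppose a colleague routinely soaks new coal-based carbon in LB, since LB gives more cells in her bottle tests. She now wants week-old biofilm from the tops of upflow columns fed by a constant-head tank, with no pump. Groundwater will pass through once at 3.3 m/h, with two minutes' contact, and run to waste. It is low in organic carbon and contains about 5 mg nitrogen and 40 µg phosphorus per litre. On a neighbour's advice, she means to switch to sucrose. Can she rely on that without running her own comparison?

Yes, she can. Her carbon type, water, flow and sampling position match the conditions in which sucrose is the sensible default, and extra cells in the effluent do no harm when it runs to waste. Driving the water by gravity still gives her a once-through column.

The weak point in her old routine is the bottle test. Closed batches of this water leave growth on sucrose short of minerals, which puts LB ahead. That ranking reverses in columns, where she can expect roughly five times as many attached cells from sucrose around day eight. Were she to move to much poorer water, slower flow or recirculation, she would need to compare the soaks in columns under those conditions.

For the present job, she should shake washed, dried carbon in sterile sucrose at 5.9 g/L, allowing 4 mL per gram, for 24 hours at 150 rpm and room temperature. After a further 24 hours of shaking in sterile purified water, she should pack the columns, open the feed and collect the top layer near day eight, at its short-lived peak.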